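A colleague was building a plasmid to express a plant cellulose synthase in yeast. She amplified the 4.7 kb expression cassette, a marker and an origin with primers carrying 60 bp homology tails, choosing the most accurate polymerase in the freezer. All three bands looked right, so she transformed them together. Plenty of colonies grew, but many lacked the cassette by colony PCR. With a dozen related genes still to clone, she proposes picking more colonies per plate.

Extra picking would do for one clone, but before a dozen builds she should establish whether the long cassette carries its homology tails. A product lacking one runs almost exactly like the complete molecule, and an enzyme's accuracy rating says nothing about finished ends. Selection is no safeguard, because the marker and origin can circularize alone.

She should dilute each purified fragment and amplify it again with roughly 20-base primers matching its extreme tips. The original long primers would restore the tails and conceal the fault. A water reaction checks contamination, and a correct plasmid, if she has one, shows that the primers work.

A fragment that fails while that plasmid amplifies should be remade from the source template with a different enzyme and checked again. PrimeSTAR GXL is a sensible candidate despite its higher error rate, provided she sequences the finished constructs. She can then transform about 50 fmol of each piece.

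Support for this explanation is limited and indirect. She can check it by running PCR across all junctions and seeing whether complete plasmids become more frequent.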